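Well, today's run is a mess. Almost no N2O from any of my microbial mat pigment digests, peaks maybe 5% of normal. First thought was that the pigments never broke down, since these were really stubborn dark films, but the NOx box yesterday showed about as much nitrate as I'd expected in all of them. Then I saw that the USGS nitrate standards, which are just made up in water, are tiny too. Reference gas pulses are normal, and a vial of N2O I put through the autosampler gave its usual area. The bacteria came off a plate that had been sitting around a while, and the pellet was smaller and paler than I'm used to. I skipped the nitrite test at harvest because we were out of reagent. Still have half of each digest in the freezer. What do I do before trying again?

Your culture is almost certainly the problem. The standards failed too, the digests contain nitrate, and the instrument sees N2O normally. An old plate and a small, pale pellet suggest weak growth or a contaminant. Keep the digests frozen until standards work again.

1. Streak fresh plates from the frozen stock and start two or three bottles from separate colonies.
2. Make fresh medium, checking the nitrate, ammonium and phosphate additions, since a medium error could look the same. Grow for your usual time, typically 6 to 10 days, tightly sealed so the cells turn to denitrification.
3. Get nitrite reagent and test every bottle, rejecting any that turn pink. Cells that never reduced nitrate also test negative, so follow a colourless result with a pinch of zinc dust, which gives pink if nitrate remains.
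4. Run a blank and a few standards, looking for normal areas and isotope values.
5. Try one digest alongside a standard made up in digestion blank. If only the water standards work, check digest pH and leftover oxidant.

If healthy cultures still fail on water standards, check the vial septa and purge gas for air leaks, then try another stock tube or borrow a working culture.

Discard today's isotope values, since partial conversion fractionates. Use your NOx results to inject only what you need, which may leave enough for a repeat.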